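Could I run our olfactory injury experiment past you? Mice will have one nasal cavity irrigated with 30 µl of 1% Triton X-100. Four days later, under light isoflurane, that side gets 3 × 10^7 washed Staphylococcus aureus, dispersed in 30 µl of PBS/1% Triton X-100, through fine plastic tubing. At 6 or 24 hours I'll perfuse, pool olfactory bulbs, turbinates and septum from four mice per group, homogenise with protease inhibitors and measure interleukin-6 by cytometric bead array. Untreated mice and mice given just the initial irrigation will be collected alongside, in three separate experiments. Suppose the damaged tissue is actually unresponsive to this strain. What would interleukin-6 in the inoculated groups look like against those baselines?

It helps to compare what each group has received by collection. Your irrigation controls had one detergent exposure four to five days earlier. Your inoculated mice had that plus a second, identical dose just 6 or 24 hours earlier, because the bacteria are suspended in 1% Triton.

Tubing and saline alone might cause a modest rise in interleukin-6, but this vehicle is much harsher. Thirty microlitres contains roughly 300 µg of Triton at 16 mM, about sixty times its critical micelle concentration. One side of a mouse nose holds very roughly 10 to 20 µl, so the dose floods it, and even tenfold dilution by mucus would leave it able to lyse cells. Nor will the bacteria soak it up, since 3 × 10^7 cocci amount to only around 10 µg of dry material, little of it lipid.

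The timing compounds this. Interleukin-6 rises within hours of tissue damage and generally subsides over the following days. You would be comparing a fresh injury near its peak with an old one that has largely settled. Pooling in the bulbs may dilute the signal, but the turbinates and septum are directly exposed, and the detergent effect could easily be as large as the bacterial response you hope to see.

Even if the tissue ignores this strain, I would expect interleukin-6 to exceed both baselines, probably most at 6 hours and less at 24, and to do so in all three experiments. Add pre-injured mice given 30 µl of PBS/1% Triton without bacteria on day four, with the same anaesthesia, tubing and collection times. Only an excess over that group can be attributed to the bacteria. Alternatively, deliver the bacteria in plain PBS with a matched PBS control.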